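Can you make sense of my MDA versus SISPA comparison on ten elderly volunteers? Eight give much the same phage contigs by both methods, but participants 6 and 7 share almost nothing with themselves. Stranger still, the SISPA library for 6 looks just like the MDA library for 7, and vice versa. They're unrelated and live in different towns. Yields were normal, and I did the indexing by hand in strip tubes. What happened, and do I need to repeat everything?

Samples 6 and 7 were almost certainly swapped in one of the two preparations, and you don't need to repeat everything. Amplification bias wouldn't make two unrelated people match each other reciprocally, and contamination would give mixtures. Gut phage communities are individual enough to serve as fingerprints.

The likeliest slip is exchanging neighbouring tubes or index primers during hand indexing, followed by transposed sample sheet entries or a mix-up when aliquoting the extracts. The comparison alone can't tell you which method has the wrong labels, so I'd work through it in this order.

1. Check the sample sheet, index assignments and file renaming against your bench notes and any surviving tubes. A documented clerical error needs only correcting.
2. Map all twenty libraries to a pooled, dereplicated contig set. With the labels exchanged, 6 and 7 should agree across methods about as well as the other eight, with little of each other's abundant phages.
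3. Pick two or three abundant contigs unique to each of the two profiles and design PCR assays with products of 100 to 200 bp. Run them on the original unamplified extracts with a water control. Whichever profile turns up in extract 6 belongs to that participant, which identifies the mislabelled pair. If each method had its own extraction, or the extracts are gone, test fresh extracts of the stored stool.
4. Correct the labels in your metadata, leave the raw files untouched, and record the evidence and mention it in your methods.

You only need new libraries for these two if the mapping shows substantial mixing. If no material remains, report the eight clean pairs and add the two rematched pairs as a sensitivity analysis, but keep them out of anything involving participant characteristics.

Next time, mark one end of each strip, add indexes with a multichannel pipette, and put a blank in a different, off-centre position in each strip so that a reversal shows up.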